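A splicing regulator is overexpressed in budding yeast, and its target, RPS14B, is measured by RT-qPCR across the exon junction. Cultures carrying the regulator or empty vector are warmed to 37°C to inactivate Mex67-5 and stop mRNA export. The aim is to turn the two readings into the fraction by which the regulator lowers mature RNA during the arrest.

Consider a simple model in which retained mRNA is made at rate p and decays with rate constant k. Its level approaches N = p/k. A regulator that cuts production by a fraction r leaves (1 − r)N.

Each reading also contains B, comprising background and leftover cytoplasmic RNA. If B is equal in both cultures, apparent repression is

1 − [(1 − r)N + B]/(N + B) = rN/(N + B).

The nuclear exosome can make k large. N then shrinks, and apparent repression approaches zero whatever r is. Therefore, lower k by using mex67-5 rrp6Δ.

Timing also matters. Old RNA falls as 2^(−t/h), for time t and half-life h, but prolonged heat can erode N. Sample empty vector at 15, 30, 60 and 120 minutes, and choose the earliest point with little old RNA and ample spliced signal. Calculate 1 − S(regulator)/S(vector) from spliced RNA normalised to SCR1, and compare it with the 25°C baseline.

Support is limited and findings vary among laboratories. Verify nuclear retention by in situ hybridisation, and check that the deletion raises the control and the regulator lowers it again.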